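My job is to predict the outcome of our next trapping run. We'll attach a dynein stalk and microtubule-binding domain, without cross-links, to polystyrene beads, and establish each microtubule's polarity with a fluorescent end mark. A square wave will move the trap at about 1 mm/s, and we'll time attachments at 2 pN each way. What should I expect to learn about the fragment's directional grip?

Confusing forward with backward is the obvious danger, but the end marks remove it. I'm less comfortable that we specify where the force ends up and ignore how it gets there. A bond struck abruptly may be changed before the clock starts, and its lifetime then partly reflects the blow.

Our square wave delivers that blow. With this fragment I expect faster forward release, although under slow ramps it breaks at about 1.2 pN either way. The loading spike is a possible explanation, still unproven. I would be wrong to call that asymmetry intrinsic, and dropping the earliest releases wouldn't restore an altered bond.

I'll therefore ask for ramps before we interpret anything. We'll park the trap at 0.025 pN/nm, sweep the stage at 225 nm/s, and count only attachments formed at zero force. I expect overlapping rupture distributions for the fragment, while a nucleotide-free complete motor domain should give roughly 1.6 pN forward and 2.7 pN backward. Any asymmetry confined to the jumps gets reported as protocol dependent.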